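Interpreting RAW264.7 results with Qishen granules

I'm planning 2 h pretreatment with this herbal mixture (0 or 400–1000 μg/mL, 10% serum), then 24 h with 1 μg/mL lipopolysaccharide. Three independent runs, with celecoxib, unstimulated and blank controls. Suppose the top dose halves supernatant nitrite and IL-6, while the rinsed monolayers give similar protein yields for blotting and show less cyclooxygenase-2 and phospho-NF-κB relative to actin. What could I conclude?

Let's first ask whether we simply have fewer macrophages, since 1000 μg/mL is a substantial dose. To halve secretion through cell loss, we would need to lose roughly half the cells. Dead cells largely detach and rinse away, yet our monolayers yield similar protein. Cyclooxygenase-2 and phospho-NF-κB also fall relative to actin, so the remaining cells have changed. Mild stress is possible, but killing is a poor explanation.

Next, could the extract fool our assays? Its colour or reducing compounds might disturb the nitrite reading, but they would hardly also halve IL-6 and weaken two bands from rinsed cells. Agreement across such different measurements makes interference unlikely to account for the result.

We should also ask where the mixture acts. If it stays in the medium, it could bind some lipopolysaccharide. At 1 μg/mL we are probably well above saturation, so it would have to neutralise most of it, which is less likely, though these readouts cannot locate the target.

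We can conclude that, at 1000 μg/mL, Qishen granules dampen the lipopolysaccharide-induced inflammatory response of RAW264.7 cells without substantial cell loss, accompanied by reduced NF-κB signalling. We have not shown that NF-κB is the direct target or that this concentration is reached in vivo.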